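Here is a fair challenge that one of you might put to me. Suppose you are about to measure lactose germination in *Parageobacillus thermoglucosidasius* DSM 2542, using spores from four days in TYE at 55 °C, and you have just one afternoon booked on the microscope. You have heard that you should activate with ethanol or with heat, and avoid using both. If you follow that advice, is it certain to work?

For this strain, grown that way, it works, though I cannot promise that every spore will turn dark. Either treatment alone gives comparable, sometimes incomplete, germination. Ethanol followed by heat essentially abolishes the lactose response. The reason is unsettled: ethanol may leave the germination machinery sensitive to heat, or the pair may deepen dormancy or delay the response. A single activation works in every one of those cases. So for your afternoon, skip the ethanol, wash four times with water, heat at 100 °C for 30 minutes, chill on ice for 15, and add your lactose.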